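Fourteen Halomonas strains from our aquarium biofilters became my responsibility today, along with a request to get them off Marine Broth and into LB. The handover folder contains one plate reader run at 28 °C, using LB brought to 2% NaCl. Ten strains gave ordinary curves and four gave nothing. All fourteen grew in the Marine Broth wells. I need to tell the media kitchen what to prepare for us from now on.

First I'll try all fourteen in LB at 8% NaCl, with nothing else added. The 2% figure came from Marine Broth, and a strain's salt requirement often rises in LB. If I ordered special medium for those four now, most of it would probably be unnecessary.

The trial order is 10 g tryptone, 5 g yeast extract and 80 g NaCl per litre. Our premix already supplies 10 g of that salt, so the kitchen should add 70 g. I'll request 2% LB too, as the fallback.

I'll revive stocks in both, plus Marine Broth to prove they're alive, and withhold judgement for 14 days. Then come replicate curves from OD600 0.05 at 28 °C, each against its own blank, through to stationary phase. Rate and peak density together will decide the assignments, and any recovered strain must grow through a second passage.

Strains failing both versions keep their Marine Broth. I couldn't blame magnesium without adding it and seeing growth return. Every label will state the base medium and its NaCl.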